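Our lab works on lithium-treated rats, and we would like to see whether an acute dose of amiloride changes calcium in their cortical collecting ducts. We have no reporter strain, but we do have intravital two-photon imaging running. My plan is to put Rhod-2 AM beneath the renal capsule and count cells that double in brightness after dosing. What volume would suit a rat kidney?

Change the route before tuning the volume. In mice, subcapsular Rhod-2 AM reaches proximal tubules but scarcely labels collecting ducts, even with export inhibited. Infuse about 100–200 µM by micropuncture into distal tubules or nearby interstitium, then wait roughly 30 minutes. Rats need their own pilot, so confirm that flowing ducts have brighter cytoplasm than uninjected ones.

Drop the doubling rule too, because spontaneous peaks can reach about threefold. Record equally long periods before and after dosing, and compare each rat's change in mean signal and peak frequency with vehicle controls.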